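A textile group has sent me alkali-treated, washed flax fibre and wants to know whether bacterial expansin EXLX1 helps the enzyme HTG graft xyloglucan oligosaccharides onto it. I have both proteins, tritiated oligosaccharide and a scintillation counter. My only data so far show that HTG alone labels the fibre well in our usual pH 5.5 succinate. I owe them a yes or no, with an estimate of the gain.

What I need is a contrast, so the buffer that gives the most label may be the wrong one. At pH 5.5, HTG's optimum, expansin adds next to nothing, and I could wrongly report a no. Stimulation tends to be strongest at pH 4.5 and moderate at 6 to 6.8. The evidence is thin and the dip unexplained, so I will check on flax itself.

I will run triplicates with expansin and with its buffer at pH 4.5, 5.5, 6 and 6.8, checking each pH in a complete mock mixture. After 24 hours at 22°C, I will stop the reactions, wash out noncovalently bound label and count. Subtracting inactive-HTG blanks, I get R = counts with expansin / counts with buffer. I will work wherever R is reproducibly largest with counts well above background.

Every tube gets 0.33 mg/ml bovine serum albumin. HTG seems to become immobilised on bare cellulose, so otherwise any protein might appear helpful. Before saying yes, I want the gain to grow with expansin dose and survive extra albumin.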